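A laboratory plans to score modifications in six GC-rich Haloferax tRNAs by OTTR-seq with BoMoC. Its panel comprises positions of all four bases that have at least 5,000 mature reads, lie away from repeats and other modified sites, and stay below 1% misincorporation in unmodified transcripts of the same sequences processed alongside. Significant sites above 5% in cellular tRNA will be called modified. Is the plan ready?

Sampling noise is the obvious worry, but 5,000 reads measure such rates closely. More interesting is the use of one rule to pick out exceptions among unlike observations. If some ordinary cases routinely satisfy that rule, errors accumulate as findings. Across whole archaeal tRNA sets, apparently unmodified G and C often exceed 5% and reach significance, which is why they normally need a 10% cutoff.

That inflation requires noisy positions among those scored, and this panel admits none. Each site, G and C included, qualifies only if its unmodified counterpart reads far below the threshold under identical handling. Raising the cutoff would merely sacrifice partial or weakly detected modifications. The laboratory should proceed, calling significant panel sites above 5% at all four bases.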